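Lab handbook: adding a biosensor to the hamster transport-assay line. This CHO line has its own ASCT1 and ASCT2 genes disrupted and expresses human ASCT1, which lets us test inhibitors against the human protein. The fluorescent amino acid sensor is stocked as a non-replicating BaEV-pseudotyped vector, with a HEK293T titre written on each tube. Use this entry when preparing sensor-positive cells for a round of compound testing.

Dosing from the tube could overestimate yield about a thousandfold, because that titre reflects ASCT2, and human ASCT1 admits this vector poorly.

1. Choose a VSV-G version if available, since it needs neither transporter.
2. Otherwise, test several doses on this clone, because the estimate comes from limited human-cell evidence. Score sensor-positive cells, as strong fusion does not establish entry.
3. Treat HEK293T cells and the unrescued knockout identically to confirm potency and measure background.
4. Size cultures as required yield/(background-subtracted positive fraction × sort recovery), because a modest margin cannot cover the gap.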